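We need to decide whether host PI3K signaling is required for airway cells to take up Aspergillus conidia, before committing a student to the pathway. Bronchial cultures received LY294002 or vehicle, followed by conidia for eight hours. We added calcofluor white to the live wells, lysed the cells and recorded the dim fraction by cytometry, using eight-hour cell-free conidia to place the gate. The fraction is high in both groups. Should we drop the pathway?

The decision depends on R, the ratio of true uptake with drug to true uptake with vehicle. If a fraction u of conidia is inside and shielded, and a fraction e of those outside stains weakly, the cytometer reports

dim fraction = u + (1 − u)e.

Dim fractions give R reliably only when e is negligible. Yet epithelial cells can make most external conidia stain weakly, which cell-free controls cannot reveal. As e approaches one, both groups read high even if the drug abolishes uptake. You must therefore measure u by location.

1. Label all conidia before adding them. Calcofluor is acceptable for this, since it only marks where they are. Use identical serum conditions throughout.
2. Fix drug and vehicle wells at an early time and at eight hours. Apply fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes.
3. Acquire confocal z-stacks from below the cells to above them, because single planes confuse attachment with entry.
4. Score a conidium as internal only when orthogonal views place it entirely within the labeled boundary.
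5. Examine 100–200 cell-associated conidia per well, using three wells per condition in each of three independent experiments.
6. Calculate u = internal / (internal + surface-bound), then R = u(drug) / u(vehicle) for each experiment at eight hours. These fractions exclude conidia lost in washing.
7. Confirm that you can detect uptake using macrophages, which should internalize roughly 70% or more within an hour.
8. Expose conidia alone to the drug and assess them with FUN-1. LY294002 can strongly suppress their metabolism, although inactivity proves neither death nor uptake.

An R consistently below one shows reduced internalization. If the drug also affects the conidia, attributing that reduction to the host needs a host-specific test, such as a knockdown. The size of the staining error is poorly established across cell lines, so compare your stacks with parallel flow samples. Keep the pathway under consideration until then.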